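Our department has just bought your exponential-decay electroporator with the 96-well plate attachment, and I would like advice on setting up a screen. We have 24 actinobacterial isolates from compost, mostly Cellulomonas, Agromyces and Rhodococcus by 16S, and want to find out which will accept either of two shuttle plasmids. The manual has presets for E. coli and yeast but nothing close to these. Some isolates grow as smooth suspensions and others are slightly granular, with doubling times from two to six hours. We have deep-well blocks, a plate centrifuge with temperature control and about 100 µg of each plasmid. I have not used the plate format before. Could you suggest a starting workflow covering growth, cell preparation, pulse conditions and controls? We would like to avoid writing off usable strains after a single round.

Start with one basic preparation method and two field strengths. With both plasmids, 24 isolates fill one plate, plus a second for controls.

1. Test antibiotic sensitivity first, and include a transformable Rhodococcus if available.
2. Grow 2 × 2 mL per isolate in tryptic soy broth at 28 to 30 °C, staggering inoculation to reach OD600 0.5 to 0.8. Add 1% glycine for the last two doublings, and 0.05% Tween 80 for granular strains.
3. Wash three times in 10% glycerol (3,000 × g, 10 minutes) and concentrate about tenfold. Wash smooth isolates cold. Cold can worsen clumping and lower yields in some actinomycetes, so wash granular ones in a separate block at room temperature, icing only the finished suspension.
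4. Use about 50 µL, subject to the plate's minimum, with 200 ng desalted plasmid. Keep volumes equal, since wells pulsed together share the load.
5. Try 10 and 12.5 kV/cm at 25 µF and 200 Ω, aiming for about 5 ms. Check the plate's gap and voltage limit, and rehearse with buffer.
6. Add broth immediately, recover for two doublings, and incubate selective plates for ten days.
7. Include no-DNA controls and pulsed and unpulsed viability spots for every isolate. Confirm colonies by PCR.

For negatives that clumped, first compare both wash temperatures on a split culture, since the benefit is uncertain for any given isolate. For the rest, lower the field if survival is below about 10%. Otherwise, try 50 mL cultures, cuvettes at up to 20 kV/cm and unmethylated plasmid. Before dropping a strain, try another replicon or conjugation.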